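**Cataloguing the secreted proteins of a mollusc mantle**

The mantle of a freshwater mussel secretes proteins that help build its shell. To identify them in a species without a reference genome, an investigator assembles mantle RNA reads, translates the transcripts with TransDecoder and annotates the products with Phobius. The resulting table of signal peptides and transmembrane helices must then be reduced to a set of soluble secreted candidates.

Start positions should be corrected before this table is filtered. TransDecoder may extend a protein upstream of its true beginning, causing Phobius to label the signal peptide a transmembrane helix. Proteins with an early helix and no signal peptide are therefore trimmed to the nearest methionine upstream of the helix and analyzed again. A helix beginning within about 70 residues is a provisional criterion. Only sequences that acquire a signal peptide join the initial positives, after which proteins retaining helices are removed. Supporting evidence is limited, so each revised start should be compared with homologs.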